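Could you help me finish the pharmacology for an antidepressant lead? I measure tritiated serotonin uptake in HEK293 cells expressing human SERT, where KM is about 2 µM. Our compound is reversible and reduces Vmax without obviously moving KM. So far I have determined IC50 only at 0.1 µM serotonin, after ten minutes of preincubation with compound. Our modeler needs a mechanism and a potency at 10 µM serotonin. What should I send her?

Tell her "apparently noncompetitive" for now, and measure the potency at 10 µM directly. Cycling SERT piles up facing inward because its potassium-bound return is slow. If your lead favors that state, your present IC50 could be about three times too high, while the accompanying KM decrease disappears in fitting error. Few compounds underpin that estimate, so don't apply it as a correction factor.

1. Collect whole inhibition curves together at 0.1, 2 and 10 µM serotonin. Confirm linear uptake at each, and use your ten-minute preincubation for both these and the saturation assays.

2. Compute R = IC50(0.1 µM)/IC50(10 µM) and its confidence interval. Expect roughly 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive inhibition. Something like 3 would point to mixed binding.

3. Compare radioligand displacement in sodium and potassium buffers. An outward-preferring compound should weaken in potassium, whereas retained or improved affinity supports binding to inward-facing SERT.

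Send her all three IC50 values, each labeled with its serotonin concentration.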